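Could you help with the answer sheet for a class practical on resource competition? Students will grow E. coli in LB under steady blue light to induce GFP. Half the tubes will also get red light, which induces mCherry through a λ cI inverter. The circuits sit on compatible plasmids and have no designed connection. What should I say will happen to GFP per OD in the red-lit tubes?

Before writing it, notice that your treatment removes one protein as it adds another. Wherever induction works by withdrawing a repressor, the uninduced control is the sample full of that repressor. The comparison then mixes the cost of the product with relief from whatever else the repressor was doing.

Your tubes without red have high cI, and the red-lit tubes have low cI and high mCherry. If the sheet promises a fall in GFP, students with sound results may think they have failed, or decide that protein costs nothing.

I would provisionally expect GFP to rise. A cI inverter can hold down another circuit that has no intended cI target, and switching its output on relieves this despite the added load. The evidence comes from one strain, and the mechanism is unknown.

Pilot it first. Divide background-corrected GFP per OD under red by the value without red. Above one suggests repressor-associated suppression, below one suggests burden, and near one could mean independence or cancellation. Include the same red sensor without the inverter, in which GFP should stay level if the inverter is responsible.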